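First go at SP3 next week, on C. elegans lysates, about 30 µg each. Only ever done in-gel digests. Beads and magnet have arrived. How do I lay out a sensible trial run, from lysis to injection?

Run one lysate in triplicate, plus a buffer blank.

1. Wash worms free of bacteria. Heat in 2% SDS, 50 mM TEAB (95 °C, 5 minutes), sonicate until cuticles break, clarify and quantify by BCA.
2. Treat 30 µg with 10 mM TCEP and 40 mM chloroacetamide (95 °C, 5 minutes).
3. Add 300 µg of rinsed beads, then ethanol to 50%. Shake for 10 minutes.
4. Wash three times with 80% ethanol on the magnet, leaving the beads damp.
5. Shake overnight at 37 °C with 1 µg trypsin in 100 µL of 50 mM TEAB.
6. Collect the supernatant, acidify, desalt, dry and inject 500 ng in 0.1% formic acid.

Clumping is normal, but avoid pipetting the clumps. Expect roughly 10 to 20 µg of peptide, and save the binding supernatant for a gel in case you get less.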